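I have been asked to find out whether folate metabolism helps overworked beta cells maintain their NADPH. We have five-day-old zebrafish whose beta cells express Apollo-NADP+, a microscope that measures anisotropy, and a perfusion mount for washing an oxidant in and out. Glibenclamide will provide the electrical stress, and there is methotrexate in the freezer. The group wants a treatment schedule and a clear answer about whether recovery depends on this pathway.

My main decision is when the methotrexate goes in. Adding it with the stressor is convenient, but could give me a false negative. Stress seems to enlarge the NADP+ pool and recruit folate cycling to reduce it. Over hours, methotrexate can also inhibit NAD kinase, so the extra NADP+ might never form. A short experiment won't help either, since the cells may not have adapted. I need long stress and brief inhibition.

1. I will give 20 µM glibenclamide for eight hours, adding 50 µM methotrexate or vehicle for the last hour only. Staggered starts will keep both intervals right for each fish.
2. I will include eight-hour co-treatment, unstressed controls, and stressed fish given 200 µM UK5099 for the last hour, with 10 to 15 fish per group. UK5099 blocks pyruvate cycling and should slow recovery.
3. I will record five minutes of baseline, five in 10 mM diamide and ten of washout. A pilot will show the deficit's size, and whether oxidation levels off and unstressed fish recover in about five minutes.
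4. I will fit the phases separately, leaving the final level free. With r as anisotropy, plateau shift is r(20 min) − r(5 min). Half-time is the time to half of that fish's own recovery.
5. I will compare absolute baselines and the depth and speed of the diamide drop, and confirm that an unresponsive sensor variant stays flat.

My instinct is to look for slower recovery, but that would miss the effect. Late methotrexate should leave stressed fish with a similar half-time and a plateau below baseline, because leftover NADP+ lowers anisotropy. Co-treatment should erase that deficit, and unstressed fish should show little response to the drug.

The kinase explanation is only inferred from sensor responses, so I must measure NADP pools before claiming it.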